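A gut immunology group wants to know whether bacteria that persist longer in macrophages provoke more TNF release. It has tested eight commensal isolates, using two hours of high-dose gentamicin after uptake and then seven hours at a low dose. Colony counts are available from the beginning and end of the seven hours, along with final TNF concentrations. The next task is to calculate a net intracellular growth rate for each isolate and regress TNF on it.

The standard estimate, ln(final count / baseline count) / 7, attributes all change to the bacterium and its host. It overlooks gentamicin entering by pinocytosis.

Let r be net growth without drug, and let d be the average additional loss rate caused by internalized drug. After t hours,

N(t) = N(0) × exp[(r − d)t].

The estimate therefore equals r − d. Between isolates A and B, the measured difference is (rA − rB) − (dA − dB). Equal dosing does not remove the second term when sensitivities differ, so TNF may be regressed partly on drug susceptibility. Weak killing in medium does not establish that d is zero, and no accepted correction supplies its value.

We must instead minimize d experimentally. Use the lowest dose that kills every isolate within two hours, wash three times, take the baseline, and continue without antibiotics.

This permits extracellular growth, which could inflate N(t). Plate supernatants at the start, middle, and end, and require counts per well far below those in lysates. Otherwise, improve the washing or shorten t. Then use ln[N(t) / N(0)] / t in the regression, with TNF from those same wells.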